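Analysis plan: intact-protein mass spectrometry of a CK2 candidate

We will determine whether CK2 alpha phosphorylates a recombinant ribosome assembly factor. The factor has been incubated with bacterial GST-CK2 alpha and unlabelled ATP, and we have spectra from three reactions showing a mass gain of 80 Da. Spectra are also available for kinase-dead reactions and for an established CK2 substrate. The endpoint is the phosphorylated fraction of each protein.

Attribution to CK2 will require activity without GST. A fusion preparation can modify extra proteins while treating its established substrate normally, whatever the detector. Kinase-dead controls lose both activities, and other GST-based reports may share the artefact.

We will cleave half of one preparation, remove GST and protease, and mock-treat the rest. Both halves will be assayed on both substrates at equal molarity, within the linear range. Similar background-corrected ratios of candidate to established product will support intrinsic activity in vitro. Loss of only the candidate's mass shift will be reported as dependence on the tagged preparation.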